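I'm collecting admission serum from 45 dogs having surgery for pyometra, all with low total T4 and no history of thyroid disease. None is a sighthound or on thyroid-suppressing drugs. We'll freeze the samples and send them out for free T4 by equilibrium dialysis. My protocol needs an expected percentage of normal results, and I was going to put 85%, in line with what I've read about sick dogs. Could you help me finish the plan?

Replace 85% with a range of roughly 40% to over 95%. General figures for sick dogs include those with normal total T4 and overstate what to expect in your subgroup. Even within it, the limited evidence disagrees, and the cause is unsettled.

1. Most importantly, ask your laboratory how often free T4 is normal in similarly ill euthyroid dogs with low total T4. Send pilot samples if it cannot say.
2. Record its kit and reference interval, stay with that laboratory, and thaw once. Identical sera can yield very different percentages under different measurement conditions.
3. Repeat the thyroid tests once the dogs are well, two to four weeks after they go home. Use normalisation to confirm euthyroidism. Low free T4 on admission doesn't prove hypothyroidism, and excluding dogs for it would inflate your percentage.
4. Calculate the proportion from one admission sample per confirmed euthyroid dog, with an exact binomial interval.
5. Multiply the lower reference limit by the assay's coefficient of variation near that limit, and flag smaller shortfalls as borderline.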